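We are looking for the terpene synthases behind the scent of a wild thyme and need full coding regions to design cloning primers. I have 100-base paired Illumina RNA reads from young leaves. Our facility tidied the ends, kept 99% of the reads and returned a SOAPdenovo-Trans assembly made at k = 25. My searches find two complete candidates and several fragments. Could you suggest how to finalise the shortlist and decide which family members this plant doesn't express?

Your transcripts were pieced together from overlapping 25-base words taken from the reads, including any miscalls and adapter remnants the facility left in. Trinity and Trans-ABySS handle such lightly trimmed input well, and even gain slightly from it. SOAPdenovo-Trans at your setting can miss half the conserved genes it would otherwise recover and yield far fewer complete coding regions. Your fragments and absences may therefore be artefacts, so rebuild before ordering primers.

1. Correct the raw reads with Rcorrector.
2. Clip adapters in Trimmomatic, followed by SLIDINGWINDOW:4:15 and MINLEN:30. This matters most, and discarding nearly a quarter of the reads is an acceptable price.
3. Rerun SOAPdenovo-Trans at k = 25, at k = 21 and with multiple k-mers, and run Trinity too. After strict filtering, the latter two settings can reach or pass Trinity's completeness, but rankings vary.
4. Compare everything with the facility's version by BUSCO, complete open reading frames and reads mapping back, since Q15 is only a starting point.
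5. Search the best assembly again, and check primer sites against uncorrected reads. Report any synthases still missing as undetected.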